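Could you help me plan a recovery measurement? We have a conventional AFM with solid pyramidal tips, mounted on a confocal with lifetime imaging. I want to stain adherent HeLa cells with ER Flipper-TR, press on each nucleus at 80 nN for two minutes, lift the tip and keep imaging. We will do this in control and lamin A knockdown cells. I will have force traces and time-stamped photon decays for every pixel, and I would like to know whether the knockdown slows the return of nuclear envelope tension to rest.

Before fitting any recovery rate, find out which way lifetime moves when your tip lifts. When a pyramidal FluidFM probe leaves a deeply indented HeLa nucleus, lifetime rises above its indentation value at the ER, envelope and contact site. The envelope does this at 50–100 nN, which covers your force. A decay fitted from lift-off would absorb that rise, so a difference in its size could pass for slower recovery in the knockdown. Your solid tip is a different probe, so run a pilot in both groups.

1. Use the same two-minute hold and one retraction speed for every cell.
2. Image before contact, repeatedly under load and immediately after lifting. Acquisitions of 18 or 40 seconds catch the rise. Take later images too, since how long it lasts isn't known.
3. Outline the ER, envelope and contact site separately.
4. Fit the photon decays by two-exponential reconvolution. Fix the short component within each image and report the long one.
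5. For every cell and region, calculate the first lifetime after lifting minus the last lifetime in contact. This is the number that decides your design.
6. Compare it with the scatter and trend during the hold. If lifetime was already climbing, add cells that stay indented for the same total time, to see how far it climbs without withdrawal.

If lifetime stays level or falls, this effect gives you no reason to give up your tips. If it steps up beyond trend and noise, don't fit that step as relaxation. Sharpened cylindrical FluidFM probes avoid the rise, and a 1 µm aperture with a 50° bevel works. They deform the nucleus more and puncture at lower force, so you couldn't assume intact membranes at 80 nN. Given an upward step, move the knockdown comparison to cylinders or, if you must keep pyramids, run a cylinder of similar stiffness alongside.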